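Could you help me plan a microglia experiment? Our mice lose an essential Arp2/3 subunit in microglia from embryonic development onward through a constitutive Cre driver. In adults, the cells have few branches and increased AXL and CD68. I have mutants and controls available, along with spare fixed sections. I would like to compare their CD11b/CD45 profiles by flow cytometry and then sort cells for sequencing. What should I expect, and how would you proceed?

The decision that matters most is to leave CD11b out of your initial gate. These microglia can look reactive yet remain CD45-low, with some losing much of their CD11b. Activation and identity markers can move in opposite directions, so the usual CD11b-bright gate may remove the cells you most want.

1. Predict two mutant populations within the CD45-low band, one resembling controls and one markedly lower on CD11b. Predict a CD45 rise only if you have independent evidence for it.
2. Include Cre-only mice, since the driver may have effects of its own. Prepare a CD11b fluorescence-minus-one control to locate background.
3. Select live, single CD45-positive cells, then remove those positive for CD3, CD19, Ly6C or Ly6G. Inspect the entire CD11b axis. Do not demand P2RY12 or TMEM119, which may also decline.
4. If the cells split, draw CD11b-high and CD11b-low gates inside the CD45-low band. Calculate low/(low + high) per mouse and report both markers' intensities in each gate. A pooled median conceals the split, and CD45-low cells can still show a small CD45 increase.
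5. Sort the two populations separately for bulk sequencing. For single-cell work, collect all CD45-positive cells and assign identity afterward. Look for reduced Itgam, which encodes CD11b, alongside high Apoe and Ms4a7 and weak homeostatic gene expression.
6. Co-stain your sections to check that dissociation did not cause the loss. Validate IBA1 against nuclear PU.1 in both genotypes, then score CD11b among IBA1-positive cells. If IBA1 is unreliable, use parenchymal PU.1-positive cells. Most may lack detectable CD11b, but the flow fraction can differ because the assays differ in sensitivity.

The split is documented in only one model, so treat your first run as a test of it. Any claim about the cells' origin will need fate mapping, because Ms4a7 also marks border-associated and monocyte-derived macrophages.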